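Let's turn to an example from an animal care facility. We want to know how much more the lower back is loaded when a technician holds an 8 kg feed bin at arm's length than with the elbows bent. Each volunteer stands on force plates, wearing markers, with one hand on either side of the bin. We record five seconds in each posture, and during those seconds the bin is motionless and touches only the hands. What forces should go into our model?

Most of you would start by giving each hand half the bin's weight, and here you would be right.

When would that get you into trouble? It happens when the load is leaving a surface or settling onto one, because the surface carries weight that you've assigned to the person. Then the first and last quarters of handling become unreliable. Spinal peaks tend to slide towards pickup or placement and can be overstated by up to around 25%. You would check them with force-sensing handles or the largest pelvis residual, as an average could mask the problem.

But our bin touches only the hands, so nothing else shares its weight. Its acceleration is zero. Multiply 8 by 9.81, divide by two, and apply about 39 newtons downward at each hand. Run inverse dynamics and compare the two postures.

Different labs get mixed results with these models, so do your normal quality check: the vertical pelvis residual, that artificial balancing force, should peak below 5% of peak net external force. Then go ahead and report the difference.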